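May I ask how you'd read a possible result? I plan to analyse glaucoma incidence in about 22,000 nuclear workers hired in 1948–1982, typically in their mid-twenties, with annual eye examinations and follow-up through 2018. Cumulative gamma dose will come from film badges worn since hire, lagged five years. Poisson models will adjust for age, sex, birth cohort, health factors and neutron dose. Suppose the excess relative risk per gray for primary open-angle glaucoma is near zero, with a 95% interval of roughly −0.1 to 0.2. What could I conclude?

Your model compares glaucoma rates among otherwise similar workers with different cumulative doses, and the excess relative risk per gray is the slope of that relationship. The lag leaves out the most recent five years of dose at each age, on the assumption that this exposure hasn't had time to produce diagnosable disease.

We don't know the true latency, so I do wonder whether five years could be wrong enough to flatten a real slope. For that to happen, changing the lag would have to substantially change the doses assigned at the ages when cases occur. But these people started work in their mid-twenties, and primary open-angle glaucoma mostly appears after about sixty. Someone hired in 1955 would reach that age around 1990, and occupational doses were generally highest in the industry's early decades. Most of that person's dose would be decades old at diagnosis, so a lag of zero, five or ten years would assign nearly the same total. Even a twenty-year lag would usually keep most of it. The lag is therefore very unlikely to be hiding an association, and I'd take the estimate as it stands.

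You could conclude that there is no evidence that cumulative occupational gamma dose increases primary open-angle glaucoma incidence in this cohort. The interval makes that an informative result. Under the linear model, the relative risk at 1 Gy lies between about 0.9 and 1.2, and at 100 mGy between about 0.99 and 1.02. Annual examinations add weight, because diagnosis doesn't depend on who seeks care for an initially silent disease.

I'd report it as no detectable association over the dose range studied, with a small excess still possible but one above roughly 20% per gray of protracted exposure not supported by the data.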